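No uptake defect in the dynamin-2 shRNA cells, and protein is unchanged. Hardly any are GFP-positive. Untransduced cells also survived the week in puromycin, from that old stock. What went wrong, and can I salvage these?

Most likely the puromycin didn't select, leaving you with mostly untransduced cells. That explains the scarce GFP, unchanged protein and normal uptake, so the hairpin hasn't been tested yet. The old stock is the main suspect, although too low a dose or overly dense cells would do the same. The initial transduction was evidently low too.

You can probably salvage them if the few green cells are real and healthy.

1. Get fresh puromycin and run a kill curve on untransduced cells at about 0.5, 1, 2, 5 and 10 micrograms per mL, starting at 25 to 30% confluence. Use the lowest dose that kills them all within three days or so. Including the old stock at your original dose will tell you whether the stock or the conditions failed.
2. Freeze a backup, then reselect the knockdown and control shRNA cells beside an untransduced well, replacing the drug every two days. Sorting for GFP is an alternative, and the better one if your line proves resistant.
3. Once most cells are green, blot for dynamin-2 and repeat uptake only if it is down by roughly 80% or more. If green cells still have normal protein, try two or three other hairpins.

If under a few percent are green, I'd transduce afresh, and it's worth starting that in parallel anyway. Use fresh or concentrated virus with about 8 micrograms per mL polybrene if the cells tolerate it, check GFP at 72 hours, and then select. Assay within about a week of selection, because dynamin-2 loss can slow growth and favor cells with weak knockdown. If that keeps happening, switch to an inducible hairpin or siRNA.

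For an early look, give the present mixed culture red or far-red transferrin for five minutes after a 30-minute serum starvation, acid wash and fix. Less uptake in green cells than in their neighbors, with no such difference in the control shRNA culture, would suggest that the hairpin works.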